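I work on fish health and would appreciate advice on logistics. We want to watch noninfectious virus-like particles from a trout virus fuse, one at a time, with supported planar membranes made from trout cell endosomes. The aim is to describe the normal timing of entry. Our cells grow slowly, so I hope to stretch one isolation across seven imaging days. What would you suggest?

Refrigerate the endosomes at 4 °C from the outset, and form membranes each imaging day. Banking them at −80 °C risks malformed membranes that bind particles normally yet cannot support fusion, which would make your particles seem inactive. With Lassa pseudovirions, expect up to two usable weeks in the refrigerator and about 25% less fusion. Neither figure is established for trout material, so check smoothness and the fraction of docked particles that fuse, first when fresh and then every session. Isolate again if that fraction drops by much more than a quarter.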